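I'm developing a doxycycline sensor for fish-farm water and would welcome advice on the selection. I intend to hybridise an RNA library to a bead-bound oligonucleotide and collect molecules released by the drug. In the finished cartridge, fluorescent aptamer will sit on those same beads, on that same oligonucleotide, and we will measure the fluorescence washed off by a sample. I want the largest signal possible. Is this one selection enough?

Yes, run Capture-SELEX alone and put your effort into screening its output.

A second route is worth considering when the goal is maximum regulation inside cells. There, capture can overlook an excellent aptamer, as it does in a doxycycline library assayed in yeast, probably because that RNA hybridises poorly to the capture strand. Your cartridge, however, needs the aptamer to sit on that very strand. An RNA that cannot load would give you little signal, so the selection is demanding exactly the right property.

Use a buffer and temperature close to the cartridge's working conditions. In each round, anneal the library, wash away loosely held RNA, do a drug-free mock elution, and then elute with doxycycline and amplify. When release with drug clearly exceeds the mock, sequence the pool and pick representatives of different families. Label each and measure loading, leakage in blank farm water, and release across your required concentration range.

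Build the cartridge around the clone that loads well and gives the greatest drug-dependent release above its blank.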